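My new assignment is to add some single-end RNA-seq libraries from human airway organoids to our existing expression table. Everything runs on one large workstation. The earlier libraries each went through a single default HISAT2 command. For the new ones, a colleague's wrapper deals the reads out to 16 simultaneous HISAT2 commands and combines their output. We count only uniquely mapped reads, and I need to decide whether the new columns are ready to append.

Although this is one machine, 16 processes learn splice sites separately. Each probably misses alternative placements, passing some multimappers off as unique. For single-end reads, I tentatively expect up to about 1% more unique reads and a few percent fewer secondary alignments, with alignment rate barely changing. Support for those sizes is slim, so I will rerun one library intact and calculate 100 × (merged − unsplit) / unsplit for both counts. For the table itself, I will realign each new library in one multithreaded process, matching the older columns.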